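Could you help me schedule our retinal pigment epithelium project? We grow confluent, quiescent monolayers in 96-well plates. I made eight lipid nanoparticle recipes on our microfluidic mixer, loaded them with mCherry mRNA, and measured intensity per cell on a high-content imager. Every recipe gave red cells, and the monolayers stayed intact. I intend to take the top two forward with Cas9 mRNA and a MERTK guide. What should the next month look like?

Spend it comparing editing across all eight recipes, because your best editor could be among the six you would drop. The imager measured how well each delivers a short message. Getting the much longer Cas9 message and a small guide working in one cell is a different job, and that difference can outweigh a severalfold intensity advantage. The evidence for such reversals is limited and comes from neurons, so let your own monolayers decide.

1. This week, mix small batches containing equal masses of Cas9 mRNA and the same chemically modified MERTK guide.
2. Start at 125 ng total RNA per 20,000 cells in 100 µL. Add a lower dose in case editing plateaus, and use at least three wells per condition.
3. About two weeks later, assess viability and sequence the target. Harvesting nondividing cells early can understate editing.
4. Rank recipes by mean indel fraction at matched dose, regardless of their mCherry scores.
5. Repeat with fresh particles and new cultures before scaling up. If the leaders differ by no more than batches do, choose on toxicity and cost.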